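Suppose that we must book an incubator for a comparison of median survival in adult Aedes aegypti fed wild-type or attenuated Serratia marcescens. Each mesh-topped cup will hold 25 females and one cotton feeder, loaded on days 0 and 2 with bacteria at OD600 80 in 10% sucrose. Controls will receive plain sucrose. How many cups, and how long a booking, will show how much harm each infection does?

Before counting cups, notice that the treatment is also the animals' entire sustenance. Providing calories does not guarantee that other needs are met, and any deficit is charged to the treatment. Mouse pups separated from their mothers and weaned early look stressed on recovery gel but nearly normal on moist chow, so the apparent separation effect is possibly malnutrition.

Here the mosquitoes lack clean water, while the controls get it in their sucrose. Exposed groups will die early, and a schedule built around those deaths would be too short to measure the infections fairly.

The distortion is unequal, although the evidence is thin and the mechanism untested. Expect separate water to add roughly three days to median survival with the wild type and twelve with the mutant, whose hosts may then live as long as controls. Give cups a second feeder of sterile water, changed daily, and keep matched no-water cups for all three treatments. Six groups in triplicate require eighteen cups per cohort, plus spares for plating guts at 24 to 48 hours. Book the incubator for the full lifespan of uninfected controls.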